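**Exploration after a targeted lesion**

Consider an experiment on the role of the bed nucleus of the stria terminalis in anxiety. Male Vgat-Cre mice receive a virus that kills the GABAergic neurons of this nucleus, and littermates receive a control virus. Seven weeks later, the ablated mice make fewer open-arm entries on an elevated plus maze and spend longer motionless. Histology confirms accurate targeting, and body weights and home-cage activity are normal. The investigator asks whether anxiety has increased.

These checks leave one explanation untested. Such lesions can cause epilepsy within one to two months, and placement in a novel apparatus may provoke a seizure. Both the seizure and the suppression that follows can pass for fear, even in a mouse that seems healthy at home.

Interpretation therefore requires synchronized video and EEG during the maze test itself. After reviewing existing footage blind for convulsive signs, implant both groups with frontal and parietal screws referenced to the cerebellum. Sample at 1 kHz through several home-cage days, the transfer and the test. Inspect motionless periods for spikes and for large discharges followed by flattening, judged against baseline and control traces. Report seizure incidence, and present maze scores both in full and after excluding each seizure through to EEG recovery.

A residual difference may still arise from chronic epilepsy, and brief surface recordings can miss rare or deep events. The evidence is limited to male mice, and the role of novelty is uncertain. Comparing seizure rates at home and after transfer tests it directly.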